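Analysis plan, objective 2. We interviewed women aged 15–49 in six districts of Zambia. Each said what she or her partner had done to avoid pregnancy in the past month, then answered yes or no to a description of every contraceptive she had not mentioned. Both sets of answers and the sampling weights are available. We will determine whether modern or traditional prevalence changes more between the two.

We expect substantial additional modern use. Women do not reliably volunteer even implants and injectables, whose reported use can double in some places once they are named. Reanalyzing only traditional methods would miss this.

Only withdrawal and periodic abstinence will count as traditional. Before and after prompting, we will calculate weighted shares using modern methods only (M), traditional methods only (T), both (C) and neither. The modern gain is ΔM + ΔC.

Our primary analysis assigns each woman her most effective method, making the traditional gain ΔT. We predict that the modern gain will be larger. Our secondary analysis counts every method, making the traditional gain ΔT + ΔC. Here either may lead. Both comparisons use percentage points.

We will confirm that nonuse falls by ΔM + ΔC + ΔT and cross-tabulate categories to distinguish newly identified users from women adding a method.

Because findings elsewhere are mixed and prompts may invite overreporting, we will test these expectations by district and check large implant or injectable gains against interviewer patterns and insertion or injection dates.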